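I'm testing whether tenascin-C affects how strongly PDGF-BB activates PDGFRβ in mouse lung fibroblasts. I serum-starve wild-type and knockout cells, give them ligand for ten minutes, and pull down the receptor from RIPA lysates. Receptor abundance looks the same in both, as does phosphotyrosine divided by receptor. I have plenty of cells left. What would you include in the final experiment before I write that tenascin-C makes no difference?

Above all, include a measurement of surface PDGFRβ. Your pull-down counts internal receptors that the ligand could not reach, and a matrix knockout can redistribute receptors without changing their abundance. Fewer exposed receptors responding more strongly could produce exactly your blots.

1. Plate vehicle, ligand and surface-labeling dishes together for each genotype, and starve them identically.
2. Stimulate and immunoprecipitate as before. Divide phosphotyrosine by precipitated receptor and subtract any detectable vehicle value. Call this R.
3. Chill the labeling dishes and add membrane-impermeable biotin to the intact cells. Quench, lyse, save some input, and capture on streptavidin beads. These dishes must be unstimulated, because PDGF draws its receptor inward. Extra stimulated dishes can track that movement.
4. Blot the captured material for PDGFRβ, any relevant coreceptor, and transferrin receptor. S is PDGFRβ divided by transferrin receptor. T is total PDGFRβ in the input.
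5. Verify that omitting biotin eliminates the signal, that cytosolic proteins stay off the beads, and that transferrin receptor is steady between genotypes.
6. Set wild type to 1 for R, S and T in each experiment. Calculate R/S if T is unchanged, and otherwise R × T/S. Only then average replicates.
7. Show R, S and activation per surface receptor side by side.

If a difference appears, restore tenascin-C and see whether surface abundance and activation both revert. Expressing the receptor and any coreceptor in heterologous cells, with and without tenascin-C, tests whether fibroblast-specific factors are needed. Altered coreceptor availability could also contribute. Measure an output such as proliferation too, since it may follow overall phosphorylation.

The calculation assumes phosphorylation scales with the starting surface pool and cannot prove direct regulation. It rests on limited culture work with another receptor, so let your own labeling decide. If surface fractions match, your present reading stands.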